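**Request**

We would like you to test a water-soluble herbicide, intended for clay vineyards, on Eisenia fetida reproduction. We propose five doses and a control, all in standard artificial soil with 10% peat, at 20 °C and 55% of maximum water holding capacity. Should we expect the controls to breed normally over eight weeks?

**Reply**

People often worry about carrier solvents, but your compound dissolves in water.

I did pause over the fixed percentage, because calibrations mislead when moved to a different material. A fluorescent redox sensor's calibration, for instance, can shift once an enzyme is attached, possibly through strain. Likewise, 55% can leave natural clay much too dry, and matching a suction of −40 hPa can take about 75%.

That error requires a soil unlike the one for which the rule was made. Your clay stays in the vineyards, and every vessel contains artificial soil, where 55% already gives roughly −40 hPa.

So yes, expect normal breeding. We will moisten to 55%, counting the dosing solution in the total, and replace evaporation by weight as usual.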